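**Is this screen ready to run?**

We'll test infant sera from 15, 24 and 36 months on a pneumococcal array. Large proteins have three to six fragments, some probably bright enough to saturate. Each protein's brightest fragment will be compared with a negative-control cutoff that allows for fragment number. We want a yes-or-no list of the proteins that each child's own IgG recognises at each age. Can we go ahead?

**Best answer**

Maternal IgG is the usual objection, but it has essentially gone by 15 months.

More interesting is your use of one extreme value to represent several. When that value is pinned at a ceiling, shifts in the lesser ones vanish, which is how a dominant fragment can flatten a protein's apparent rise with age.

That may well happen on your slides, but it only misleads someone asking how much the response changes. You are asking whether any part of the protein is bound. A saturated fragment gives a yes, and it remains a yes whatever its neighbours do. Run the screen as written, calling a protein recognised whenever its brightest fragment clears the cutoff.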